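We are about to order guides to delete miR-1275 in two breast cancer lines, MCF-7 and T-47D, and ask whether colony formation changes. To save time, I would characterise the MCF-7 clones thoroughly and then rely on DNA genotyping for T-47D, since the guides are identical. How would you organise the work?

Budget for mature RNA measurements in both lines. In MCF-7, loss of the annotated gene abolishes the miR-1275 RT-qPCR signal. That doesn't settle T-47D, and results on this microRNA's origin vary from one laboratory to another.

The complication is that miR-1275, like its chromosome 6 companion miR-4466, also matches the ribosomal repeats. Those stretches are transcribed, although that alone doesn't make them suppliers of mature RNA. Genotyping your deletion says nothing about them.

Before ordering, look up the mature sequence in hs1 and record the potential sources, since hg38 is missing most of the repeats. After editing, take two or more clones per line with every allele deleted and verified by sequencing. Run spike-in-controlled RT-qPCR against the matching parent and a target-free blank, requiring a clear gap between those two.

Where signal lingers, sequence small RNAs with a 16-nucleotide lower cutoff, because the assay may be seeing longer fragments. Hold back clones that retain much mature RNA while you test other candidate loci. Plate colony assays for each line whose clones fall to the blank.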